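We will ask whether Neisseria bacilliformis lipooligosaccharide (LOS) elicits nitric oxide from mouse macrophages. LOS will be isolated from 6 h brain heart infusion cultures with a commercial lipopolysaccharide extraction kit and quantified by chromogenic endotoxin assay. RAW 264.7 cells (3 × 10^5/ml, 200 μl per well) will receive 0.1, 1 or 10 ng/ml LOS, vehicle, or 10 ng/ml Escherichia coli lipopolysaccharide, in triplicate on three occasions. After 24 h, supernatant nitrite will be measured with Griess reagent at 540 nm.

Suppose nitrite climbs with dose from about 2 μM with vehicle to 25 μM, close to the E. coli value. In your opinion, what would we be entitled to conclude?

I'll first check whether the amount makes sense. Each well starts with 60,000 cells, and 25 µM in 200 µl is 5 nmol of nitrite, plausible for a day's output from activated RAW 264.7 cells. Ordinary medium supplies roughly 80–200 nmol of arginine, so substrate should last.

Could co-extracted lipoprotein or nucleic acid be responsible? At a rough few percent contamination, the top dose would carry tenths of a ng/ml. Lipoprotein might contribute slightly at that level, while nucleic acid would need far more. LOS itself is within the usual active range for endotoxin, making it the likeliest driver, although exclusive attribution would need a check such as TLR4 blockade.

I also wonder about saturation. The E. coli control may be near its plateau at 10 ng/ml, where agonists differing severalfold in potency can look alike. The chromogenic assay also gives endotoxin equivalents rather than true mass. That limits potency comparisons but cannot explain away a twelvefold rise.

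I would conclude that this LOS preparation elicits dose-dependent nitric oxide production, measured as nitrite, in RAW 264.7 cells, with a response at a nominal 10 ng/ml close to that of the E. coli control.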